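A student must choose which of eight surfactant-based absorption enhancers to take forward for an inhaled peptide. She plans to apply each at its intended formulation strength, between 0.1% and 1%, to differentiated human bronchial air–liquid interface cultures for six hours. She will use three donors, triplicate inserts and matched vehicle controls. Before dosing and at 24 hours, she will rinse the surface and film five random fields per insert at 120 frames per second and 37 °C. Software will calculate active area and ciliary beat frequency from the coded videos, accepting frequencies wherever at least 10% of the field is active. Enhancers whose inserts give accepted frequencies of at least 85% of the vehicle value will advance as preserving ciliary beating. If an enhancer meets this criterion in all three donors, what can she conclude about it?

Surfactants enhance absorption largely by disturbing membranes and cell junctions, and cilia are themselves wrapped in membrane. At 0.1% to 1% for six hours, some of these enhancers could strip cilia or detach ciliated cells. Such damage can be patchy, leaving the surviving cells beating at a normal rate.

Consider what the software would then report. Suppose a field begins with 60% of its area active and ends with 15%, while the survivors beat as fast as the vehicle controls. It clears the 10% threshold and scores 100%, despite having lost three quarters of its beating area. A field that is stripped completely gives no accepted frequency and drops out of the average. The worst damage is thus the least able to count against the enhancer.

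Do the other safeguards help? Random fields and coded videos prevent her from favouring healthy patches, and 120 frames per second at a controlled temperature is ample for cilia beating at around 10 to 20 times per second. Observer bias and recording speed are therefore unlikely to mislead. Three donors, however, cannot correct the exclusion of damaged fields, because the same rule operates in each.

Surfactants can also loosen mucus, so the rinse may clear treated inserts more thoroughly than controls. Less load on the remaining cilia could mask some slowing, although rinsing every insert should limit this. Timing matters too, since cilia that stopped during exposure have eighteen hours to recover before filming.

Recovery presumes that the tissue is alive, however, and nothing in her plan tests that. Could a destroyed culture still pass? The software sees only changing brightness, so trembling debris or ciliated cells that have come loose might register as active and be assigned a normal frequency. Demanding more active area would not remove this risk, because area and frequency are calculated from the same fluctuations. Evidence of survival has to come from outside the videos.

A pass in all three donors thus shows a repeatable optical signal, which could come from either a harmless enhancer or a lethal one. Before calling it preserved beating, she should measure viability on the same inserts after filming, for example with resazurin, and read it alongside transepithelial resistance. An enhancer may lower resistance without killing, but low viability together with barrier collapse should disqualify it whatever the frequency. For inserts that survive, she can then judge beating at 24 hours from frequency and active area, keeping the nearly still fields in the area average.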